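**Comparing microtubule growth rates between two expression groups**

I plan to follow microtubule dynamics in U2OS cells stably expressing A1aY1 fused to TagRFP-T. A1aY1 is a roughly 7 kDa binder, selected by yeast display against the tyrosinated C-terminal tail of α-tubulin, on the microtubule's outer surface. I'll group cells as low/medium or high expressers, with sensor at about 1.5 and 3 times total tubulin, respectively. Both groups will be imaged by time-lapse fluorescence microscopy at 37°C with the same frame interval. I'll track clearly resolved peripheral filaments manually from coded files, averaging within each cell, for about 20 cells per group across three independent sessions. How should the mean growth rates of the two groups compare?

The sensor outnumbers tubulin in both groups, so much of the tyrosinated tubulin, soluble or polymerised, may carry it. Could that change assembly? A1aY1 binds a flexible outer tail, away from the contacts that build the lattice, so it is unlikely to sequester tubulin or cap ends. It could compete with tail-binding proteins, but provided it binds reasonably tightly, both groups are already near saturation. Doubling expression then mostly adds free sensor, and any effect of binding is largely shared, so it would shift both rates together relative to unlabelled microtubules.

Expect about the same mean growth rate in both groups, with any difference small beside the variation between cells.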